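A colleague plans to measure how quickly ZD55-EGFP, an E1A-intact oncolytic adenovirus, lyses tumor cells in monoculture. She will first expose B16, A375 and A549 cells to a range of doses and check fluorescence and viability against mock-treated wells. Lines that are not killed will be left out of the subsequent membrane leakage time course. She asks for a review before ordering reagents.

The exclusion rule is sound. It would mislead if she were selecting tumors for immune experiments, since B16 survives this virus and stays essentially dark in culture while expressing E1A and responding strongly to injection in immunocompetent mice.

Her endpoint, however, is direct lysis in a dish. A line that expresses E1A without dying cannot model that process, so neither a blot nor an animal pilot would change the choice. She should screen as proposed and take only the lines that are killed into the time course.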